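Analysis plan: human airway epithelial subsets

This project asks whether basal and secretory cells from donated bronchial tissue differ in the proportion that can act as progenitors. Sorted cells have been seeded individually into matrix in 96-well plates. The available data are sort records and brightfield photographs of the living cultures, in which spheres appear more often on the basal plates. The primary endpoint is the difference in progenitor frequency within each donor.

The conventional analysis divides spheres by wells seeded, but this counts a progenitor only if its clone grows large enough to notice. A subset that makes small clones will seem to have fewer progenitors, even with blinded scoring and a common diameter threshold.

We will therefore define a positive well by what grows from it. After recording appearance, we will dissociate all wells individually, with or without a sphere, and transfer each into a secondary adherent colony assay. Apparently blank wells and small clones will be transferred whole, and large clones as a known fraction. We will first confirm that the secondary conditions support colonies from both subsets.

For each donor and subset, we will report two quantities. Frequency is the number of wells giving epithelial colonies divided by the number assayed. Output is each positive well's colony count divided by its plated fraction, summarized by the median and distribution.

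The undercount in these airway cultures is unknown, so we will tabulate appearance against colony formation for each subset. A sensitivity analysis will require several colonies per well, since one could arise from an undivided founder.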